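What else disappears when I leave something out of a control? Concentrated acid and base, fed into opposite sides of a shallow well to switch a surfactant on and off, create vortices that look surfactant-driven. Yet with the feeds running and a surfactant ingredient withheld, the vortices persist, possibly through buoyancy.

Cytometrists meet something similar in older marrow cultures. Mast cells bind antibodies regardless of specificity, probably through their granules. A control lacking the antibodies misses this, so the cells get assigned to the wrong lineage. In both cases, the informative control keeps the material and removes only its special property.

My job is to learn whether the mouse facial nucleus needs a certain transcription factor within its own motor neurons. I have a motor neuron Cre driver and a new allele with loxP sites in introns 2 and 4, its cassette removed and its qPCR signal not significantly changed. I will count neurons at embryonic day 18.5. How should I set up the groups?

My equivalent of the feeds and the antibody is the pair of engineered alleles, and the special property is their excision. Cre;fl/+ controls keep a wild-type copy everywhere, so any recessive harm from the insertions would look like a motor neuron requirement.

Intronic sites, cassette removal and unremarkable qPCR don't prevent a floxed allele from being almost null without Cre. I will therefore count wild-type, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl embryos, and detect transcript and protein on adjacent sections earlier, before any neurons vanish. If Cre-negative homozygotes have normal protein and counts, a Cre-dependent loss points to the recombined lineage, which I'll map with a reporter. If they match the mutants, I'll report a constitutive hypomorph with its site of action unproven.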